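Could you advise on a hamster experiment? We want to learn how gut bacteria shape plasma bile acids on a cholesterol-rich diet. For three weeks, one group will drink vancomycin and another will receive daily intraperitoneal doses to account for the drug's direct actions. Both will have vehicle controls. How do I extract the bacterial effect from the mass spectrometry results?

Most people would subtract the injected response straight away. But injected vancomycin can lower plasma secondary bile acids, as it does with repeated intraperitoneal dosing in male rats. If that happens in hamsters and involves bacteria, you would underestimate their role.

First assay feces from injected and vehicle hamsters for vancomycin, ideally with fecal bile acids, before dosing and around day 7. Drug or a shift means trying another route and testing again. Otherwise, subtract provisionally and recheck at the end. Without fecal testing, just report each route against its own vehicle.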